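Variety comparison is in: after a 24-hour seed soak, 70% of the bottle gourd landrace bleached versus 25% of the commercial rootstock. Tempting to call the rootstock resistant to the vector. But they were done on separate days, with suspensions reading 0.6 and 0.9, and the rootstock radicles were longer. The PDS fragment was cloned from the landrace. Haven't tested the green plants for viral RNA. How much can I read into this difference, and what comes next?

You can't call it resistant yet, because variety is confounded with day, inoculum and seedling stage, and green plants may still be infected. I'd consider these explanations, likeliest first:

- The suspension was too dense, assuming the rootstock got the 0.9. In a 24-hour soak, bottle gourd silencing tends to peak around OD 0.4 and fall steeply towards 1.0, possibly through root stress, so this alone could explain most of your gap.
- Delivery differed in other ways. Radicle stage or the day's culture could have affected infection.
- The rootstock is infected but silences or bleaches poorly.
- The PDS fragment mismatches. That's unlikely if the rootstock is also bottle gourd, but more plausible if it's a Cucurbita hybrid.

Start by repeating both varieties side by side with one suspension at OD 0.4, staggering germination to match radicle lengths. Use about 30 seeds each in three independent runs, scoring survival, infection and bleaching separately. The best density may differ between varieties, so add 0.2, 0.6 and 0.9 if seed allows.

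Meanwhile, run RT-PCR for the virus on upper leaves from about ten green rootstock plants, using bleached and uninoculated plants as controls. If the virus is absent, look at delivery or restricted spread. If it's present, check that the insert is intact with flanking primers, measure PDS transcript and sequence the rootstock's PDS region. Reclone if it lacks several perfect matches of at least 21 nucleotides.

If the gap persists, try cotyledon infiltration, or rub on infected sap to bypass Agrobacterium. Resistance becomes a fair claim only if virus levels stay low after sap inoculation too.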